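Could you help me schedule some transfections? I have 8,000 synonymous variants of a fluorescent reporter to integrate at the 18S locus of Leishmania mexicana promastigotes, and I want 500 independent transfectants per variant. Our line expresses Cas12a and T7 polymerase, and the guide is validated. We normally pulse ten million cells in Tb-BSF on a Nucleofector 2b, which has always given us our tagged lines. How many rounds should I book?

Your routine would need 600–800 cuvettes. Keep Cas12a cutting, but switch to the Lonza Basic Parasite Nucleofector kit, which is roughly 20 times more efficient on the same program. Per kit cuvette, combine 10⁸ cells in 100 µL of reagent with 20 µL containing 10 µg each of linearized donor and crRNA template. Pulse once with X-001. Expect about 1% efficiency, so four cuvettes should supply your four million transfectants. That estimate rests on one laboratory's experience, so order eight and check a pilot by limiting dilution.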